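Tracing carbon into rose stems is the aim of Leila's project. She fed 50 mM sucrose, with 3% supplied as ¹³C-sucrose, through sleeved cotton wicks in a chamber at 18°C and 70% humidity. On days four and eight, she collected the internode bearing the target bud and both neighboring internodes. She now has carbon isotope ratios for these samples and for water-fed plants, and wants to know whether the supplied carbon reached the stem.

Isotope enrichment records only label that actually arrived, and a wick carries sugar reliably only while it stays dissolved.

**1. When would a wick be the wrong choice?**

It becomes unreliable at 300 mM sugar or more, when crystals can develop along the cotton even inside a sleeve. One would then immerse a cut leaf rachis directly in the solution and recut it after a week.

**2. Does Leila need to repeat her feeding that way?**

She does not. Her 50 mM solution is a quarter of the roughly 200 mM that wicks can handle under these conditions. The exact limit probably shifts with humidity and sealing, but she has a wide margin and can analyze her samples as usual.

**3. How should she read her ratios?**

She should convert each ¹³C:¹²C ratio, R, using δ¹³C (‰) = (R/0.0112372 − 1) × 1000. Values clearly above those of matching water-fed internodes show that the supplied carbon reached the stem by that day. Showing that it entered the buds would require bud samples as well.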